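Dear student,

A fly geneticist would naturally assume that neurons vanish soon after their death gene is switched on. Yet killing and clearance take days, and what lingers may still signal to growing neighbours, although removal looks nearly complete in adults. Whenever we remove a population, we need to see what remains while the experiment is running.

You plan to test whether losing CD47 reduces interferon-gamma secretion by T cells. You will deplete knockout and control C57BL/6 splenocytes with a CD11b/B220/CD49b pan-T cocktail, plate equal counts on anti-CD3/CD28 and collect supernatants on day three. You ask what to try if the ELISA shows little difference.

Look for your own lingering cells. Immature NK cells display none of those three markers, so they survive the depletion. An earlier start helps the fly geneticist, but no extra incubation will make your antibodies catch them.

Knockout spleens contain more of these cells, and they divide in such cultures, more vigorously in knockouts. They displace T cells at plating and might add cytokine later, so they could either mimic or conceal a defect.

Before changing the stimulus, stain every preparation for viability, CD3, CD4, CD8 and NK1.1, and repeat this when you collect supernatants. Divide your desired T-cell number by the CD3+ fraction to get the number to plate. If carryover differs, sort CD4+ and CD8+ cells from both genotypes, confirm their purity and repeat the ELISA.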